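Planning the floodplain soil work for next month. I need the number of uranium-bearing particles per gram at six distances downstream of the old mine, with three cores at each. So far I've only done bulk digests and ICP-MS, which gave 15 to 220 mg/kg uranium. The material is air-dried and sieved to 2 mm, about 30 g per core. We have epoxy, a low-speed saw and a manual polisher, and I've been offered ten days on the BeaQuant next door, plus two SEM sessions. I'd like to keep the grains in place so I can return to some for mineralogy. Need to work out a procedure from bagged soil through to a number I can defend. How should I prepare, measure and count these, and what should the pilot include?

I'll count alpha hotspots on polished thin sections, confirm a subset by SEM, and report particles per gram above a stated detection limit.

I'll riffle each core without grinding, mix a weighed 2 g with minimal epoxy, degas, and cast 25 mm blocks. Cutting vertically exposes any settling, and soil mass divided by block volume gives the loading. I'll bond slices to glass and thin them below about 100 µm, since air pockets in thicker sections can give false hotspots that spectra cannot reliably exclude. I'll polish to 1 µm, add three reference marks, blow off dust and leave carbon coating until after autoradiography unless the operator requires it.

The pilot gets two days, with triplicate mounts of the 15 and 220 mg/kg soils, a resin blank, upstream soil and a uranium mineral. Comparing 12, 24 and 48 hours of data will fix the exposure and a threshold that diffuse activity rarely reaches. If the uranium is mostly diffuse, that is itself a result.

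Three 48-hour runs with sites mixed then cover the 18 cores, leaving two days spare. I'll aim for 100 hotspots per distance, giving 10% counting error, and add faces where counts are low. From the pilot onward, I'll plot each spot's counts against time. Particles are steady, air pockets tend to rise for hours and plateau, and dust discharges fade. Probable artifacts and spots too faint to judge get reported separately.

The first SEM session checks pilot hotspots for voids, size and identity, since thorium and radium also emit alphas. The second covers a random selection plus mineralogy.

Particles per gram is approximately steady hotspots per cm², divided by loading in g/cm³ and by effective depth in cm (mean grain diameter plus roughly 10 to 20 µm). I'll report that depth assumption, section thickness, the raw areal counts and confidence intervals from the three cores.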